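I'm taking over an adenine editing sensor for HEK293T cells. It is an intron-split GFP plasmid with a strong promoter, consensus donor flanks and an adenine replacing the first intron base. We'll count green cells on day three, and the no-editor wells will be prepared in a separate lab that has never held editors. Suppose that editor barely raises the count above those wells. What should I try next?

Most people would suspect editor carried into the controls, but the separate lab sets that aside. I'm more doubtful about a baseline that depends on one minimal defect being total. Partial function can give nearly full output when the component is plentiful and the readout sensitive. An overexpressed adrenaline receptor with an "uncoupling" mutation still produces a sizeable calcium response, probably because the cell amplifies what little signal remains.

Here the flanks probably keep the donor recognisable, while plasmid abundance supplies the gain. Unedited cells would already be green, making a good editor look feeble.

With consensus flanks, one change at either donor position leaves a substantial positive population. I need two hits, either both donor bases or one plus a flank, arranged so that a single edit returns the sensor to a tolerated one-hit state. That rule rests on one intron, so I'll clone several off states and their expected edited products, and transfect them without editor, alongside the parent and with a transfection marker. I'll keep a pair whose off state sits at background and whose on state is strong.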